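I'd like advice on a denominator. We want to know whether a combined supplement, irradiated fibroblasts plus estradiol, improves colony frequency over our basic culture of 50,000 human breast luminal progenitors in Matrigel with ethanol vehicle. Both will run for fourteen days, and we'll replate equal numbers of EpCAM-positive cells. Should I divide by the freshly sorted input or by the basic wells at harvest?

Carried-over fibroblasts might seem likely to distort your counts, but counting EpCAM-positive cells deals with that. A subtler issue with any vehicle baseline is whether it contains a stimulant, whose effect would be deducted from the treatment's. Feeders in control gels can raise progenitor frequency and probably disguise estradiol's action, so the hormone itself is best tested without them. Your comparator contains none, however. They belong to the supplement, and their contribution is part of what you want to measure.

Divide by the basic wells, as usual, since they share the time in culture. Other labs' experience is mixed, so check the gain across your own donors, and report it as the effect of the combination.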